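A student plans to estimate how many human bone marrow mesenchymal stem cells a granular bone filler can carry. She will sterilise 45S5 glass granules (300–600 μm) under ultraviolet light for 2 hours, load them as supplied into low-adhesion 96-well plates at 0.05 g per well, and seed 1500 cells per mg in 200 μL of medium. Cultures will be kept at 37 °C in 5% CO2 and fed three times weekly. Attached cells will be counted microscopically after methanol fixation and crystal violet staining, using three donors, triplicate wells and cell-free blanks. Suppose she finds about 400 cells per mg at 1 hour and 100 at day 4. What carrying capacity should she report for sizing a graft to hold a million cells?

Direct scaling gives 2.5 g per million cells from the first count and 10 g from the second. Both assume that a milligram of glass supports cells equally well in the well and in a graft.

However, 50 mg in 200 μL is 250 mg/mL of untreated 45S5. Fresh glass rapidly exchanges sodium and calcium for protons, and ultraviolet sterilisation does nothing to reduce that reactivity. At this loading the medium will probably reach roughly pH 8.5 to 9 or higher, especially between granules, which is enough to impair attachment and kill cells. Feeding three times weekly will not prevent this. The error does not cancel, because cell-free blanks correct only for staining, while a preconditioned or perfused graft would experience much milder conditions. Crowding is a poor explanation for the decline, since the same surface initially held four times as many cells.

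She should report no carrying capacity from these data. The 75% fall most likely reflects alkaline injury, and even 400 cells per mg may be depressed. She should presoak the granules in repeated changes of ample medium until the pH stays near 7.4 to 7.6 at the working ratio, which may take days, then seed at several densities and size the graft from the plateau in viable attached cells.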